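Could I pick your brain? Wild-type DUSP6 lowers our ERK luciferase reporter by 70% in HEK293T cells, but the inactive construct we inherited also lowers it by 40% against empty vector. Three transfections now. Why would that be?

Most likely the inactive DUSP6 is sequestering ERK. The usual C293S mutant still binds through its kinase interaction motif and can hold ERK in the cytoplasm, lowering reporter output without dephosphorylating it. A 40% drop is quite plausible with overexpression.

Since it is inherited, sequence the whole plasmid first, as a different substitution could retain some activity. The other candidate is competition for expression machinery, which empty vector controls for poorly. Use GFP in the same backbone, and check that your raw Renilla counts, if you normalise that way, aren't shifting the ratio.

Next, titrate both constructs at about 5, 15, 50 and 150 ng per well of a 24-well plate, keeping total DNA constant. Blot parallel wells for DUSP6, phospho-ERK and total ERK. WT should lower phospho-ERK, whereas a sequestering mutant should leave it steady or raise it while the reporter falls. If GFP lowers the reporter too, blame expression load. Work at the lowest dose where WT has a clear effect, with protein levels matched.

The deciding control is to add the docking mutations R64A and R65A to the inactive construct. If the reporter recovers, binding explains it, and you have a better negative control. Keep the original too, since comparing it with WT shows what catalysis adds.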